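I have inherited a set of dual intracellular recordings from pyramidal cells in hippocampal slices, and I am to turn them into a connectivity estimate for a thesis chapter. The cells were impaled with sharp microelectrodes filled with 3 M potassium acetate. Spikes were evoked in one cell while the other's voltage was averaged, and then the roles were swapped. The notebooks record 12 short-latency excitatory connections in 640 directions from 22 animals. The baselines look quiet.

A low number from paired recordings makes me ask what the electrodes brought into the slice. Patch pipettes advance under positive pressure and usually contain ATP and GTP, and that spill may shut down excitatory connections before the first sweep. With data of that kind, I would want a matched nucleotide-free series before interpreting the rate.

These cells, though, were impaled with sharp electrodes holding potassium acetate alone. There was no pressurised patch approach and no nucleotide to spill. That source of masking is absent, and an extra solution comparison would answer nothing.

So I will do the normal analysis. I will check that each accepted response has a short, consistent latency, and confirm that the denominator counts directions, with two for each pair tested both ways. If the counts stand, the estimate is 12/640, or about 1.9%. I will bootstrap over the 22 animals for an interval and present it as the connection probability measured in these slices, with the recording method and the customary caveats about cut axons and undetectably small responses.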